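At 95 °C in alkali, DNA from a tuberculosis culture should fall into single strands, useless to a sequencing preparation that requires pairs. Yet some such extracts sequence well once cleaned, for reasons still unknown.

Spiders shelved for years in 95% ethanol look equally hopeless as sources of RNA. They can nevertheless supply thousands of gene sequences, probably because drying slows breakdown and overlapping scraps can be assembled.

Both methods need less intact material than their users suppose.

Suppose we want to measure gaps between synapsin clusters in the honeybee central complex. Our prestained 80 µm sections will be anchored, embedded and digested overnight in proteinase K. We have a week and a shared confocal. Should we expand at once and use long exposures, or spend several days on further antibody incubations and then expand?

The first option seems prudent if processing leaves nothing to recognise, which is the assumption that fails above. Here the protease replaces alkali or storage, and gel-bound fragments are the usable residue. Long exposures only collect light from the depleted original label, so faint cluster edges could be lost and gaps overestimated.

Choose the second option. Restaining after digestion can substantially strengthen the signal in honeybee brain, possibly through surviving epitopes or retained pieces of primary antibody. Clear the protease with PBS, then repeat anti-synapsin at 1:50 and secondary at 1:250, each for two days at 4 °C and each followed by washing. Expand afterwards, through six 15-minute water changes.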